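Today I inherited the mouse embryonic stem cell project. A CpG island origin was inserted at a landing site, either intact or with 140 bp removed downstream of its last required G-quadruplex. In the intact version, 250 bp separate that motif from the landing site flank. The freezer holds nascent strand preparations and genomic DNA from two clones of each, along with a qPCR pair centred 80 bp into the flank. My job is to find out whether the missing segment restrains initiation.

Reusing that pair is tempting, but it would sample the intact origin at 330 bp from the motif and the deletion at 190 bp. Long nascent strands still form a peak, so the closer amplicon could read up to roughly twice as high, and I would report an inhibitory element that does not exist.

I need equal distances. Counting from the motif's 3′ end along the G-rich strand, each midpoint belongs D − L bp into the flank, where D is my chosen distance and L is the spacer length. With D = 330, the deletion needs a new insert-specific pair centred at 330 − 110 = 220 bp, give or take 20.

I will calibrate both pairs on each line's genomic DNA, normalise to a strong endogenous origin with copy number accounted for, and measure background about 5 kb away. Evidence for the size of the effect is slim and comes from chicken cells, so I will plot several positions in every clone. A consistent excess at matched distances would support inhibition. A shifted or broader peak would rule out any single-amplicon ranking.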